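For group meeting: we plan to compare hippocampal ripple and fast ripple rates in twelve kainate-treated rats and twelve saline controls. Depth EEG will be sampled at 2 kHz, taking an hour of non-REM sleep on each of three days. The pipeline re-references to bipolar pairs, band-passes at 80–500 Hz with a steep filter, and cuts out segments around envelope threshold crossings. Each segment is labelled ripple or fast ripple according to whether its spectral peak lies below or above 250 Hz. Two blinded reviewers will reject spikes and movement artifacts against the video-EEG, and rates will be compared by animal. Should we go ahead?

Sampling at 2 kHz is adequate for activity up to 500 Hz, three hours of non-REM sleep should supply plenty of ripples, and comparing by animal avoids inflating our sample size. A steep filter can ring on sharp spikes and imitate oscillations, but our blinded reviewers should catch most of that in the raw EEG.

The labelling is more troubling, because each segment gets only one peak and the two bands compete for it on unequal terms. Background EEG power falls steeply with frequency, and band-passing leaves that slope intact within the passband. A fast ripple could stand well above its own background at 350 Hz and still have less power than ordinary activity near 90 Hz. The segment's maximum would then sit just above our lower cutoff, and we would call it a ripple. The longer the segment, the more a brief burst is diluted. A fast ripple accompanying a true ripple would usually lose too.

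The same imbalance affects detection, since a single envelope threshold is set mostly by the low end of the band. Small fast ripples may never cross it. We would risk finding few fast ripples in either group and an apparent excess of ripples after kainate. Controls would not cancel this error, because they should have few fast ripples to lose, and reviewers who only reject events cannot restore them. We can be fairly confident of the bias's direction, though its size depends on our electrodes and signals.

Before choosing a fix, we should also ask what happens to a real oscillation just outside our band. A burst lasting a few cycles spreads over tens of hertz, so strong gamma at 65 or 70 Hz has energy above 80 Hz that even a steep filter passes. It could cross threshold, and our reviewers would keep it because it is neither spike nor movement. With its true peak filtered away, it would be labelled a ripple. We cannot say how often this happens, but kainate may change hippocampal gamma, so the error need not cancel between groups.

We should go ahead with the recordings and change the analysis. We will threshold the ripple and fast ripple bands separately to protect small fast events, but use those detections only for timing. Each event's frequency will come from distinct peaks in the unfiltered signal at that moment, searching down to about 40 Hz with mains noise handled first. Events peaking below 80 Hz will be reported separately as gamma.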